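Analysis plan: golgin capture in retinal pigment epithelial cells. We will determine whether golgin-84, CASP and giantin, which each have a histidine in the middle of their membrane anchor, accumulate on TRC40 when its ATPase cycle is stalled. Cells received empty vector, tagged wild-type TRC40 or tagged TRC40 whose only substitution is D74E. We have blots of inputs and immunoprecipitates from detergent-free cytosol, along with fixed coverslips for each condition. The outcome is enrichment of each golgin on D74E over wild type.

These data arise because wild-type TRC40 hands its clients on, whereas ATPase-impaired D74E holds them in the cytosol. Histidine-containing anchors complicate interpretation when the groove has been given negative charges, as in L190D/I193D, and that mutant is assumed to bind nothing. Our only substitution is at the ATPase site. Both baits have the native groove, so the standard enrichment analysis applies.

For each golgin, we will subtract the empty-vector signal and divide by the amount of bait recovered. We will compare D74E with wild type within each independent experiment and report the ratio with its uncertainty. If the wild-type signal is undetectable, we will report the normalized signals without a ratio. Inputs will be checked for differences in expression.

Reproducible enrichment will be scored as trapping. Diffuse staining in cells expressing D74E will count as supporting evidence. Our conclusion will concern accumulation on the stalled protein, since this comparison does not locate the binding site or show that the golgins need TRC40 for delivery.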